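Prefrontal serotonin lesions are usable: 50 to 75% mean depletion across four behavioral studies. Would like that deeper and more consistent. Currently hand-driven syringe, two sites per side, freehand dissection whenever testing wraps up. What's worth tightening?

I'd fix collection time first, because your lesions may start deeper than they look. After local 5,7-DHT, serotonin returns, probably as fibers regrow. In rats, orbitofrontal levels can be back to sham by about three months, while medial prefrontal recovery can be partial.

1. Verify depletion in a separate cohort with its own shams, collected when the decisive test begins, say at three weeks. Recovery timing is uncertain, so compare with a fixed terminal collection and run key tests early.
2. Use a pump at about 0.1 µl/min with a fine cannula, confirm flow before each site, and wait five minutes before withdrawing.
3. Assuming this is 5,7-DHT, calculate it as free base and make it fresh in 0.1% ascorbate, kept cold and dark.
4. Dissect in a chilled brain matrix using fixed landmarks, since freehand cuts can include spared tissue. Assay each side separately to reveal failed infusions.

If early depletion stays shallow, stain a pilot for serotonin transporter and add a third site where fibers survive. Try that before raising the concentration, which costs selectivity.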